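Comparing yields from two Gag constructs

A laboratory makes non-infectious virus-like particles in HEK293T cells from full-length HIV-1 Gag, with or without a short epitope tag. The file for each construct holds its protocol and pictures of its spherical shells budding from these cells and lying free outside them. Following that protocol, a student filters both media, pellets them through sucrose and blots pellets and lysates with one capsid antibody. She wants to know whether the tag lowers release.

A pellet band can mislead when a construct's ability to assemble is unknown. Defective Gag may pass the filter and sediment in quantity without forming recognizable particles, so an untested mutant needs electron microscopy. Here, however, both constructs have already been seen to form shells in the same cells under the same protocol. Only the amount is in question, and pelleting suits that purpose. The student should calculate 100 × (tagged pellet/lysate) / (untagged pellet/lysate) across independent transfections. Values consistently below 100 indicate that the tag lowers release.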